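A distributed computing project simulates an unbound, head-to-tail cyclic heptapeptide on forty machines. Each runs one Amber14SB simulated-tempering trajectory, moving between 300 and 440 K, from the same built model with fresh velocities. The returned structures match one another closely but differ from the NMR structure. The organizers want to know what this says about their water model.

Blaming the water would mistake reproducibility for equilibrium. Suppose escape requires adjacent ψ angles to flip together, at a ladder-averaged rate k. A trajectory of length t stays put with probability exp(−kt), so all forty do with probability exp(−40kt). When 40kt is well below one, they agree whichever basin is stabler. Therefore change k: separately raise the ceiling, switch to replica exchange and substitute Amber96 ψ terms. Question the model only if the mismatch survives reversible crossings. For prediction, cluster equal samples from different protocols, whose traps usually differ while the native basin recurs.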